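A cell biologist naturally assumes that a protein on the cell surface will pick up a label applied from outside. Yet mouse TMC1 can arrive there and take up very little biotin. The lysines that should react are probably pressed against the membrane or tied up in salt bridges.

An immunologist might likewise expect an antibody that grips purified C1r to find this abundant protein in serum. Some find almost nothing, probably because C1r is enclosed in a complex held together by calcium. Removing the calcium brings out the signal. Both methods seem to report how much is present, but depend on how much is exposed.

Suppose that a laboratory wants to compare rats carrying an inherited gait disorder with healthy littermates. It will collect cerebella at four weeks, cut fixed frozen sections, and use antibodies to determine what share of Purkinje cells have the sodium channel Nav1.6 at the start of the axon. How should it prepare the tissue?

Once again, a molecule will count only if its recognition site is open. The antibody's site corresponds to TMC1's lysines, and the fixed protein mesh to C1r's partners. Heavier concealment in affected rats would masquerade as channel loss.

In mice, a mutant deficit in paraformaldehyde-fixed tissue can vanish with glyoxal and a better antibody, probably through improved access and signal. In rats this is only a suspicion, but it justifies restaining before claiming even lower levels.

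Removing calcium will not undo crosslinks, so the choice comes at fixation. Try perfusion and overnight postfixation with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. Pilot antibodies on healthy rats, then compare fixatives in both groups with one antibody. Since the customary marker, ankyrin-G, crowds the adjacent granule layer, locate each initial segment by its Kv1.2-positive sleeve of nerve endings, the pinceau, after confirming that both groups have it.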